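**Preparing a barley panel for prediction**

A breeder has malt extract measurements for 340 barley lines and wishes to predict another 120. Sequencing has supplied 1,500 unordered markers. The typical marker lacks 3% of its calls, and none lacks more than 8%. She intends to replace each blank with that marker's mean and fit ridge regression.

Use marker means and fit the model as intended. The choice of imputer matters chiefly when markers lack a large share of their calls, up to about 70%. There, random forests can improve trait prediction despite near-zero genotype recovery R², so methods must be compared on cross-validated trait accuracy.

Here no marker exceeds 8% missing, comfortably inside the roughly 20% for which means generally suffice. Observed calls already supply nearly all the relationship information. Average each marker across all 460 lines, fill its blanks, and validate the malt extract predictions as usual.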